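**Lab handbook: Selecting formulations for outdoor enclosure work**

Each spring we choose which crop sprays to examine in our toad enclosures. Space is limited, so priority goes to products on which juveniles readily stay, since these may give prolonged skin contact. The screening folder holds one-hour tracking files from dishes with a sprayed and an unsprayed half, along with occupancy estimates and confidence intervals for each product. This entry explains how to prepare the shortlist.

A shortlist drawn straight from these files could label strongly avoided products as ones that toads stay on. Occupancy near half in the first hour is compatible with a quarter or less across the day.

1. Mark every one-hour null as unresolved, however tight its interval. The interval says nothing about resting places chosen later.
2. Retest for about 24 hours, with infrared during darkness. This matters most, because extra animals or frames cannot replace missing hours.
3. Score every 15 to 60 minutes if labor is short. Means barely change, although marginal effects may lose significance.
4. Use more than 16 toads per product where possible, because individuals differ widely.
5. Omit the boundary strip, where contact is ambiguous, and compute 100 × treated time / (treated time + clean time) per animal.
6. Check visits to both halves and plot hourly and cumulative values. Extend drifting runs, since no minimum duration is established.
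7. Apply Wilcoxon signed-rank tests against 50%, controlling the false discovery rate because several products are tested.
8. Shortlist from the full-day estimates. Do not call avoided products safe, as avoidance may weaken on natural soil.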